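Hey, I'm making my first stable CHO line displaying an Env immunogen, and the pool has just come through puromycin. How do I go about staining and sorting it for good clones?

Sort single live cells on a trimer-specific antibody once viability is above 90%, and freeze some pool first.

- Detach with EDTA if adherent, avoiding trypsin.
- Stain with PGT145 or PGT151, whichever binds your Env, at 5 µg/mL for 30 minutes on ice, then a fluorescent secondary and viability dye. Keep everything sterile and azide-free, and gate against parental CHO.
- Filter, then sort the brightest 2 to 5% of singlets through a 100 µm nozzle into four or five 96-well plates containing 50% conditioned medium without puromycin. If positives are scarce, bulk-enrich first.
- Restore selection once colonies establish, and rescreen at two to three weeks for uniform trimer staining and low F105.

Bank several clones and retest after ten passages, because the brightest sometimes lose expression.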